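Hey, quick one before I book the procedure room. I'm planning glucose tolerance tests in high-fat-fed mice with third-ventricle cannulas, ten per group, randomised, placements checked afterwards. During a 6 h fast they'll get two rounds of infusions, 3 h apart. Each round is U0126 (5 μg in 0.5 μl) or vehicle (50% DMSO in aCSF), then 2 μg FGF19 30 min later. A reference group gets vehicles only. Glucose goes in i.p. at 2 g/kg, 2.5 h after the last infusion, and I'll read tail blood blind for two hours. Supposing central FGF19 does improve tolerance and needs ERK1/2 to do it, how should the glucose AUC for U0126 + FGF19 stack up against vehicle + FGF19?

I start from the fact that U0126 was characterised on enzymes and cultured cells, where it stays dissolved, reaches its target at a steady concentration and has no whole-body physiology to disturb. A mouse brain guarantees none of that, so I want to check exposure first. Your 5 μg in 0.5 μl is about 26 mM, and even dilution into roughly 40 μl of CSF leaves a few hundred micromolar nominally, against the 10 μM or so used on cells. Some will be cleared or precipitate, and I'd check that the infusate is clear, but the margin is generous and the likely hypothalamic targets lie beside the ventricle. The inhibitor also precedes each FGF19 dose by 30 minutes, so it should be present when signalling begins, even if it has waned by the glucose injection.

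Next I wonder whether U0126 could shift glucose clearance by itself, since hypothalamic ERK serves other signals too. To fake a block, it would have to worsen tolerance by about as much as FGF19 improves it. To hide one, it would have to improve tolerance by a similar amount. I see no strong reason to expect either from brief central inhibition in fasted, already intolerant mice, and 10 μg in total is too little for substantial peripheral MEK inhibition. The DMSO and handling are matched across groups. A U0126-only group would be needed to demonstrate specificity formally, but its absence doesn't alter the prediction.

So, on your supposition, I expect the glucose AUC for U0126 + FGF19 to be higher than for vehicle + FGF19, returning towards the vehicles-only reference. It should sit close to that reference if the block is complete, and between the two if inhibition is partial. I'd book the room.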